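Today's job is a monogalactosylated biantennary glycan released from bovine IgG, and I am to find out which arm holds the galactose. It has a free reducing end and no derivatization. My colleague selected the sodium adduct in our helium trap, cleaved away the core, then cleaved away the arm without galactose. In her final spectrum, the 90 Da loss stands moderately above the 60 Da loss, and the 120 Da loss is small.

I am tempted to say 3-arm, but that requires 90 to beat both other losses at least fivefold. She removed the short arm last, which matters. A 1→6 linkage normally gives 60:90:120 near 5:3.5:1, but gives about 4:6:1 when the 3-arm has just been cleaved. Her spectrum therefore suggests galactose on the 6-arm, with no need to invoke a mixture.

I will go back to the intact glycan, remove the core last and see whether 60 takes the lead. Since the evidence behind these ratios is narrow, I will also try both orders on a known standard.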